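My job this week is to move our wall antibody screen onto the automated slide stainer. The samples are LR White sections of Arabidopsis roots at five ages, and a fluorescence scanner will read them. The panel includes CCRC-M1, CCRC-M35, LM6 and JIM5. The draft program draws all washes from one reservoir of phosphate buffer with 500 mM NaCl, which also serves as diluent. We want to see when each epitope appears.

I must give LM6 and JIM5 their own program, with 100 mM NaCl in every buffer wash and in the anti-rat secondary vial. The 500 mM CCRC recipe can make these antibodies bind erratically, however precisely a machine dispenses it. Lost signal could make an epitope seem to appear late.

Both buffers will be 10 mM potassium phosphate, pH 7.2, with NaCl at 5.84 g/L for the rat antibodies and 29.2 g/L for the mouse CCRC antibodies. I will use separate slides, flush the lines between programs and match the block and primary diluent as a precaution. Each antibody keeps its recorded buffer across all ages.

The basis for 100 mM is only bench experience, so I will first run replicate adjacent sections through both programs, including positive tissue and no-primary controls, with everything else fixed. If specific signal improves in low salt, the buffer was limiting. If the positive tissue stays dim in both, I will check the secondary and primaries. Good CCRC scans alone cannot approve the program.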